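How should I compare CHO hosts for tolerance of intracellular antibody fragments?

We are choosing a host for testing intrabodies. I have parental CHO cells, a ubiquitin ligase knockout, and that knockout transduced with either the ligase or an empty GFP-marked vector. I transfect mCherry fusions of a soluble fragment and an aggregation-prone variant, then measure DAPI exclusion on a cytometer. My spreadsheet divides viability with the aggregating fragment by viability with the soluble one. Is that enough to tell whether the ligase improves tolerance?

Divide the viability for every construct, including the soluble fragment, by that of the same host given transfection reagent without DNA. Do this before comparing one construct with another.

A host with weakened protein disposal may be killed by a well-behaved protein too. If both fragments harm the knockout equally, your spreadsheet returns one, just as it does for a host harmed by neither. You would miss both the sensitivity and its correction.

1. Set up reagent-only, mCherry-only, soluble-fragment and aggregating-fragment wells for all four hosts. The untransduced knockout cannot stand in for the empty-vector line, because cells that tolerate a tag can become sensitive after receiving a GFP vector.

2. Measure the viable fraction, V, at times that include 48 hours. Gate transfected samples on mCherry. For reagent-only samples, use just the other gates. Then repeat with the same gates on everything to see whether the answer holds.

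3. Tabulate V(construct) / V(reagent) for each host. Keep raw V(reagent) visible, as the reagent may hit some hosts harder.

4. If mCherry scores close to one in all four, you can normalise to it, with the advantage of comparing transfected cells with transfected cells. If it does not, retain the reagent denominator and display both controls beside the aggregating fragment.

5. Locate any loss using V(fragment) / V(reagent) = [V(fragment) / V(mCherry)] × [V(mCherry) / V(reagent)]. When hosts match on the first factor, check the second before dismissing the ligase.

Reagent-normalised viability captures the whole cost of introducing and expressing the construct, which matters when choosing a host. If restoring the ligase removes control toxicity, it probably protects against general expression stress. Blaming the variant specifically still requires a gap between the two fragments.

The supporting evidence concerns one gene in fibroblasts and does not distinguish GFP load from other consequences of transduction. Your control wells will show how much this matters in CHO cells.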